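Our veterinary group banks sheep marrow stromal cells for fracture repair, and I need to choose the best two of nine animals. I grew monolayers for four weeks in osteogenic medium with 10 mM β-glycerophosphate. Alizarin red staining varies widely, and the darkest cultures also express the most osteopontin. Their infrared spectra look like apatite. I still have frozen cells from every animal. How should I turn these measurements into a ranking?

A ranking from these plates could reward the sheep whose cells liberate phosphate fastest, even if their deposits are poor. Alkaline phosphatase cleaves your supplement at a rate that changes with animal and culture age, and each medium change resets the accumulated phosphate. That phosphate can both raise osteopontin and precipitate calcium.

Thaw fresh vials and give every animal the same direct dose. Combine about four volumes of 0.3 M dibasic sodium phosphate with one of 0.3 M monobasic, reaching pH 7.4. Filter it and add 1 mL per 100 mL of final medium, leaving out β-glycerophosphate.

This 3 mM starting dose comes from human cells, where reports already disagree. Titrate around it for sheep, test used medium for stable phosphate, and keep unsupplemented induced controls for RNA.

After four weeks, rinse with Tris-buffered saline and extract the layers in 1 M HCl (48 hours, 37 °C). Assay the cleared extract for calcium by o-cresolphthalein complexone and phosphate by malachite green. Rank on amount and molar ratio together, distrusting ratios well short of 1.63 however convincing the spectra look.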